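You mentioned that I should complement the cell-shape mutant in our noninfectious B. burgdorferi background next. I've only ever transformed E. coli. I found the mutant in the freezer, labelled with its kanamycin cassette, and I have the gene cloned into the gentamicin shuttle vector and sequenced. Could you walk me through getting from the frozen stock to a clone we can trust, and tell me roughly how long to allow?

Allow six to eight weeks, and ask a Borrelia colleague to supervise your first electroporation. The usual kanamycin cassette, PflgB-aphI, can let untransformed cells survive the standard 40 µg/mL gentamicin, so select with more.

- Revive in BSK-II with kanamycin (200 µg/mL) at 34 °C for about a week. Confirm the mutation and shape.
- Protection may vary with strain and medium, so test the mutant in twofold gentamicin dilutions for a week to confirm your dose stops growth.
- Harvest 100 mL at about 5 × 10^7 cells/mL, washing and concentrating in cold sucrose/glycerol electroporation solution.
- Electroporate 50 µL with 10 to 20 µg salt-free DNA (0.2 cm cuvette, 2.5 kV, 25 µF, 200 Ω). Include empty-vector and no-DNA controls.
- Recover overnight in 10 mL antibiotic-free medium.
- Add kanamycin and gentamicin (at least 80 µg/mL), then plate in semisolid BSK or dilute into 96-well plates. Allow two to three weeks under CO2. The no-DNA control should not grow.
- Check three clones for intact vector, retained mutation, native plasmid content and restored shape, and freeze them promptly.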